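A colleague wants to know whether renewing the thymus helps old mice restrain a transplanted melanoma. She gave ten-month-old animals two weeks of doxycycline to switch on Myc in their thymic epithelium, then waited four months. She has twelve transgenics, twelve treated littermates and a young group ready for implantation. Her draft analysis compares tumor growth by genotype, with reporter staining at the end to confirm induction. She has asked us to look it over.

Hold the implantation until you know which thymi grew back. Only about a third of induced mice can be expected to regrow the organ, and the others express the reporter just as well. Your twelve transgenics may include only four responders, so averaging by genotype could hide real tumor control.

Induce at least three times the number of responders you need, which means 36 or more for twelve. In spare, tumor-free young, aged and induced mice, measure thymic volume by ultrasound and then count thymic cells. Regress count on volume and choose a cutoff, such as the volume predicting 1.5 times the mean aged-control count. Check it in additional animals.

Scan the experimental mice shortly before implantation and record their assignments then, since tumor burden can itself shrink the thymus. Plot separate curves for enlarged transgenics, unenlarged transgenics, littermates and young mice. Because regrowth is not randomized, also report baseline health, the responding fraction and the pooled genotype result. The one-third estimate rests on little evidence, so let your scans update it.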